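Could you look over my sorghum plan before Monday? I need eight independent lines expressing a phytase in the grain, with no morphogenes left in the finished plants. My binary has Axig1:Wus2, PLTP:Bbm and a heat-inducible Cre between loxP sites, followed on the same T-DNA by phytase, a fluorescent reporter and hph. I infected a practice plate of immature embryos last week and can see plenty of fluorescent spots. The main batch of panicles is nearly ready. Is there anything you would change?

A fluorescent spot marks a cell that received T-DNA, and whether that cell forms an embryo depends on how much WUS protein it gets. This becomes a problem when the trait and morphogenes arrive in separate Agrobacterium cultures. WUS must then reach trait-only cells from their neighbours, which calls for a strong promoter such as PLTP.

Your phytase shares a T-DNA with Wus2, so the cells you want make their own supply. Axig1 is adequate for that, and I would keep your vector.

Infect the main batch, co-cultivate and rest the embryos as you normally do. Apply your heat treatment to induce Cre, mature the tissue on hygromycin, and root the shoots. Test each plant by PCR for phytase, hph, Wus2 and Bbm, and confirm the excision junction. Keep trait-positive plants that have lost the morphogenes.

Count plants from one embryo as a single line unless their T-DNA junctions differ. Set the batch size from your lab's usual yield with this backbone, since fluorescence alone cannot tell you how many lines will survive.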